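An instrument often detects just one small, sturdy feature of a specimen, and that feature can remain when the rest is ruined. Protein analysts meet this when they dissolve tissue's supporting sheets with a collagen-cutting enzyme. Its fragments escape standard mass spectrometry searches, so collagen IV ought to fade from the results. Instead it stays near the top, probably thanks to resistant ends that are readily detected. Forecasting from the violence of a treatment can badly undersell what is left.

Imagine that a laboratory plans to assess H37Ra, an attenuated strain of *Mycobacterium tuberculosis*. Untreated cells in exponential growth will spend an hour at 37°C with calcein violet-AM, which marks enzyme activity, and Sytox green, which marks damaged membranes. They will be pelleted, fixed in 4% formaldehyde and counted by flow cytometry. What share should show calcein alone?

Fixative now takes the enzyme's place, and dye inside the bacteria takes that of the collagen ends. Someone deducting for leakage, and for a waxy envelope, might predict 60–70% and then be satisfied by a substandard culture.

The analogy cannot give a figure, but the related strain H37Rv can. It loads well and keeps its staining, for reasons not established, reading about 90–95% calcein-only and 0–5% Sytox-only. It sinks to 60–70% as cultures age and cells take both dyes. Start with the higher expectation for H37Ra, and verify it. Enclose the whole stained live cluster when setting the Sytox limit, define the dead gate with heat-killed cells, and check that known live and killed mixtures return their proportions.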